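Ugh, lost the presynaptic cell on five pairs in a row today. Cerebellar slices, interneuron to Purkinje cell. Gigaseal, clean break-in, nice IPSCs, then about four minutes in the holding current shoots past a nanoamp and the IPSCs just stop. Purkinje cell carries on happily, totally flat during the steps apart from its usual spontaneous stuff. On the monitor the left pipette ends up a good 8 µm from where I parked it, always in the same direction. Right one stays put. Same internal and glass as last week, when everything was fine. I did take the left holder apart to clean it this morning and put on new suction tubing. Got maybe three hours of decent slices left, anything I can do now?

Your left pipette is drifting and tearing off the interneuron, almost certainly because of the reassembled holder or new tubing. This should take about fifteen minutes to fix.

Start with the tubing, since a stiff or twisted line pulls steadily in one direction. Disconnect it, let it untwist, and tape it to the manipulator with a slack loop before the holder. Refit the old piece if you still have it. Then check that the holder's gasket is present, seated and uncracked, the cap grips the glass, and the holder is snug in the headstage. Make sure the headstage clamp hasn't loosened and its cable isn't taut.

Before using another cell, park a pipette in the bath, mark its tip on the monitor and watch for five to ten minutes. You want no more than about a micron of movement. Apply pressure and suction too. A jump suggests the gasket or cap, while creep that stops with the tubing off implicates the tubing.

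If it still moves, borrow a holder, or swap roles and put the stable right pipette on the interneuron. Patch that first, then take the Purkinje cell with the left. Its large soma tolerates drift better, and you can nudge the tip back to your mark every minute or so.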